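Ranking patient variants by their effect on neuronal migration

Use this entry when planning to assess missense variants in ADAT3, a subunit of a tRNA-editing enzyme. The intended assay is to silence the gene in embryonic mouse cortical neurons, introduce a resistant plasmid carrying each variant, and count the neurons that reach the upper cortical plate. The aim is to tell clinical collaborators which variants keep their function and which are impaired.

Test every variant with active ADAT2 co-expressed. Even wild-type ADAT3 fails to correct this knockdown alone, probably for lack of available ADAT2, so an assay without the partner would make harmless variants look damaging.

1. Establish the reference first. Compare a non-targeting control with knockdown plus empty vector, resistant ADAT3, ADAT2, or both. The pair restores positioning and gives you a standard for normal function.
2. Titrate wild-type ADAT3 with ADAT2 present, because a low dose rescues only partly and could be mistaken for impairment.
3. Express ADAT2 and the pair without knockdown to reveal effects of overexpression.
4. Substitute each variant into the working mixture, holding ADAT2 constant. Check that its protein level is comparable to wild type, so that you are comparing function.
5. Electroporate at embryonic day 14.5 using neuronal promoters, and score four days later, since delayed neurons can catch up after birth.

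Report a variant as impaired only when it falls short of wild-type ADAT3 plus ADAT2 in the same experiment.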